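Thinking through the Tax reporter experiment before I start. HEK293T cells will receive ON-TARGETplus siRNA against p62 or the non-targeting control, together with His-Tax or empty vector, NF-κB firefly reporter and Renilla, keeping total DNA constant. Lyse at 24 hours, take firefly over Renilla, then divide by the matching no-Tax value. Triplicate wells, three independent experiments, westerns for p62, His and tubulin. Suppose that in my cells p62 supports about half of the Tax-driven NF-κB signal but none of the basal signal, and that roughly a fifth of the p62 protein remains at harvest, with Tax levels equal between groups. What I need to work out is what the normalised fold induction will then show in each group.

My readout is accumulated firefly enzyme relative to Renilla. Since p62 contributes nothing to basal activity, the no-Tax denominators should match, and dividing by them will preserve the Tax-specific loss. If p62 were irrelevant, both groups would show the same induction.

Could the siRNA change the signal through partly matching transcripts? It could, but ON-TARGETplus chemistry reduces that, and effects shared by basal and Tax wells cancel. To hide or mimic my effect, it would need to shift Tax-specific signalling by tens of percent with Tax levels unchanged, and nothing here suggests that.

I also wonder about luciferase made before p62 has fallen. However, Tax must be expressed first, and firefly turns over within hours, so the reading mainly reflects late activity. If effective p62 were roughly 30 percent instead of 20, the remaining signal would only move from 60 to 65 percent.

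Assuming the contribution scales with p62 abundance, I keep the independent half plus a fifth of the dependent half, giving 0.5 + 0.1 = 0.6. I therefore expect full induction with the control siRNA and about 60 percent of that after knockdown, for example 50-fold versus roughly 30-fold, with both no-Tax groups at one.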